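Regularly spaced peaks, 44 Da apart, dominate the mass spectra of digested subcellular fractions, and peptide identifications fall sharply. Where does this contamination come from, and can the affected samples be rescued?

This is almost certainly polyethylene glycol (PEG) or a related detergent, which suppresses peptide ionisation. The samples can usually be rescued.

The likeliest source is Triton, NP-40 or Tween in a buffer, followed by detergent residue on homogenisers, ultracentrifuge tubes or bottles, then leaching plastics or hand cream. Run a solvent blank, a mock digest and fractionation buffer taken through the whole procedure. The first to show the ladder implicates the LC system, digestion reagents or fractionation, respectively. Flush or replace the trap and column first so that carryover does not mislead you.

If undigested material remains, clean it by SP3, S-Trap or acetone precipitation and digest again. If you only have peptides, use strong cation exchange: load at pH 2 to 3, wash thoroughly with acidified acetonitrile, elute with 5% ammonium hydroxide in 80% acetonitrile, and dry. SP2 cleanup on carboxylate beads, binding at 95% acetonitrile or above, is a good alternative. Repeating C18 desalting will not help because PEG elutes with the peptides.

Test one aliquot, then treat every fraction in the map identically so that losses do not distort the profiles. If identifications stay low, repeat the preparation with fresh buffers and dedicated detergent-free glassware, solubilising pellets in urea or in SDS followed by SP3.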